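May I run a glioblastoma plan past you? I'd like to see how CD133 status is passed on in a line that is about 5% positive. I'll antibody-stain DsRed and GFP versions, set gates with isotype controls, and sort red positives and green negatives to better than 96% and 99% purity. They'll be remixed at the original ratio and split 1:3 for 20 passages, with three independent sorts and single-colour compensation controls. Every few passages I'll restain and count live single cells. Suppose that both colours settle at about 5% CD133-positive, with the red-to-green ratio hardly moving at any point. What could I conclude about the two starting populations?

The two fractions carry unequal consequences of sorting error, so I wouldn't assume it cancels. Per 100 starting cells, you have about five red positives and up to one contaminating green positive. Could that contaminant supply the later green positives? If only positives sustained the culture, red would move from 5% towards 80% or more over your roughly 32 doublings. Contaminants could hold the ratio steady only by greatly outgrowing equivalent red positives, then stopping at just the right level. That is implausible across three sorts.

The colours also differ in fluorescent protein, which could affect growth or spill into the CD133 channel. Compensation addresses spillover, and a growth penalty would have to offset a CD133 advantage almost exactly at every stage, including after both colours reached the same composition. That is also unlikely.

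You could conclude that both starting populations regenerate the original mixture, with negatives producing positives and positives producing negatives, and that neither has an appreciable long-term growth advantage. CD133 staining therefore behaves as a reversible state in this culture, with no sign of a fixed one-way hierarchy. This applies to the antibody-detected surface epitope at population level, and doesn't establish that every cell can switch or initiate tumours.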